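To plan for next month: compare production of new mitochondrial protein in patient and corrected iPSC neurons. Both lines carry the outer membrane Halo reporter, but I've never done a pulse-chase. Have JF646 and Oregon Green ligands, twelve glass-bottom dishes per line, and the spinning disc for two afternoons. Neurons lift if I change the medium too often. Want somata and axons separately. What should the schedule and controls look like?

I'd saturate the old pool with Oregon Green, then label new protein with JF646, whose low background suits dim axons and needs little washing.

Use six dishes per line each afternoon, ideally from separate differentiations: three experimental, one with no chase to check saturation, one with cycloheximide during the chase (about 10 µg/ml), and one with JF646 alone for total reporter.

1. Beforehand, save conditioned medium and test saturation, washing and chase length on spare neurons.
2. In the morning, apply 1 µM Oregon Green for 30 to 60 minutes, staggering dishes to match imaging order.
3. Wash gently three times, always leaving the cells covered, and return to conditioned medium. Half changes leave enough ligand to mask new protein.
4. Chase for six hours, or overnight if the pilot signal was weak.
5. Add JF646 directly to 200 nM for 30 minutes, exchange once and image, alternating lines with identical settings.

Take separate exposures for somata and axons. Measure background-subtracted JF646 within a mitochondrial mask made from both channels, reporting it alone and relative to green, with differentiations as your replicates. Sample axons at matched distances, since their signal also reflects transport.

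If neurons still lift, add laminin to the preceding feeds. If microscope time is tight, fix after labelling so every chase ends on schedule.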